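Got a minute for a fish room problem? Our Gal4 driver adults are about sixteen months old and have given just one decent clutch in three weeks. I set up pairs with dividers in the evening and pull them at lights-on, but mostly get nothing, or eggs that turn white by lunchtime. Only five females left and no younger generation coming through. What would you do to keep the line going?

I'd outcross now to vigorous wild types aged about four to nine months. Age is the likeliest problem, and you only need one or two good clutches to save the line.

1. Start with your Gal4 males and young females, since old males often stay fertile longer. Give your five females young males too. Eggs that whiten by lunchtime are usually unfertilised or poor quality, and these crosses will show which sex is failing.
2. Feed two or three times daily, including brine shrimp, and rest the fish for a week between attempts, as frequent setups wear them out.
3. Use a sloped, shallow tank with fresh system water and a plastic plant, with two females per male. If the wild types won't lay either, check temperature, conductivity and stray light at night.
4. If two rounds fail, ask your facility to do IVF with Gal4 sperm and young wild-type eggs. Get sperm frozen either way. With no fertile males, try gently stripping eggs from your anaesthetised females, which also clears retained eggs.

Raise anything viable from that decent clutch if you still have it. Identify carriers by their marker, a UAS reporter or PCR, and aim for 30 to 50 from several parents. Meanwhile, ask the source lab or a stock centre about backup fish, and in future start replacements every nine to twelve months.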